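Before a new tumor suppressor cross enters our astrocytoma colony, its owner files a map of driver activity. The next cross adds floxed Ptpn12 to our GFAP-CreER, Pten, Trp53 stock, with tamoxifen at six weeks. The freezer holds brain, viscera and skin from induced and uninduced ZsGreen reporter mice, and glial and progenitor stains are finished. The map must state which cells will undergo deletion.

1. Add CD31 everywhere, prioritizing head, foot and perianal skin, because glial stains cannot identify recombined endothelium.
2. Locate vessels before viewing ZsGreen, using confocal stacks, because rare labeled lining cells resemble adjacent glia.
3. Record the labeled fraction among about 3,000 endothelial cells per site across mice, because zero then means below roughly 0.1%. Lines may differ, so measure ours.
4. Schedule skin inspections if any are labeled, because sparse recombination that causes no vascular lesions with Pten/Trp53 loss can give nearly every mouse angiosarcoma once Ptpn12 is also deleted.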